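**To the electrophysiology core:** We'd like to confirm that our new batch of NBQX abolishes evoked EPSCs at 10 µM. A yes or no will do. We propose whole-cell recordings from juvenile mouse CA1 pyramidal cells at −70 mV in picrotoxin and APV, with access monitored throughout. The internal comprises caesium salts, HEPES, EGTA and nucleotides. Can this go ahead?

**Reply:** A failing recording could mimic block, but your access monitoring covers that. The pipette will also dilute the cell's own modulators, which can move a baseline and disguise drug effects in the same direction. Polyamine loss can enlarge these EPSCs and conceal potentiation by tianeptine or δ agonists. For such projects, include 100 µM spermine and check its effect yourself, since labs report differing results.

To mislead you, though, that growth would have to imitate or prevent the outcome being scored. NBQX antagonises AMPA receptors with or without polyamines, so a good batch will abolish even an enlarged current. Send us the compound, and we'll run it with the internal that you listed.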